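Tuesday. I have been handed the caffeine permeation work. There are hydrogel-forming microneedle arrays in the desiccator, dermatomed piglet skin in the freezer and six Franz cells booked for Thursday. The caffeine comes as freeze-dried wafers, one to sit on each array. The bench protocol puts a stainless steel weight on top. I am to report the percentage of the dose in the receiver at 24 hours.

My first thought is whether the weight will keep the needles in. That becomes a worry when the donor is flooded with a liquid such as PEG 400. The backing has to stay exposed, a loose permeable weight can let the array lift, and needles that lose contact with the skin's water never swell or deliver. For that job I would clamp a rigid open grid over a thin spacer before dosing.

But my reservoir is a wafer. It is solid, there is no pool of formulation around the array, and the weight bears directly through the wafer onto the backing. The conventional setup suits this, so I have no reason to order grids.

I will support the skin on dental wax, press each array in for 30 seconds, mount it, and add the wafer and weight as written. Then I will seal the donors and sample on schedule under sink conditions. At takedown I will have my routine look for swollen, embedded needles, and report cumulative caffeine as a percentage of wafer content.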